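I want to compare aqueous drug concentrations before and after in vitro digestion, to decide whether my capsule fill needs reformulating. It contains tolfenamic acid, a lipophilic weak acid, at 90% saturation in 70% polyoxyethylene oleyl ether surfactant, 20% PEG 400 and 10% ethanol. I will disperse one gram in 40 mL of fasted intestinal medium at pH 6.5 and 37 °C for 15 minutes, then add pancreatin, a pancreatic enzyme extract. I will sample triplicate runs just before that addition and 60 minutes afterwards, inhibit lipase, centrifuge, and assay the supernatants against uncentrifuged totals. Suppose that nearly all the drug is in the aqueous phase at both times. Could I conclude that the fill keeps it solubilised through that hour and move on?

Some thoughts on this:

Once the fill disperses, the PEG 400 and ethanol mix into the medium and lose most of their solvent power. Starting at 90% saturation, the drug could then become supersaturated and crystallise. But 0.7 g of surfactant in 40 mL is about 17 g per litre, far above its critical micelle concentration, and tolfenamic acid is largely ionised in water at pH 6.5, which also helps. Any precipitation that does occur within the hour is exactly what your second sample measures.

Adding pancreatin raises the question of whether an unchanged result might merely mean that the enzyme was inactive. That would matter for glycerides or ester surfactants, which lose solubilising capacity as they are hydrolysed. Your surfactant joins its oleyl chain to the polyoxyethylene through an ether bond, which lipases and esterases do not cleave, and neither cosolvent is a substrate. Little change is therefore the expected behaviour, and the fill should resist those enzymes in the intestine too.

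At centrifugation, the concern is that undissolved drug could stay in the supernatant and be counted as solubilised. There is no oil in the fill to form a floating layer, and drug crystals are denser than the medium, so they should pellet. Very fine particles are unlikely to hold most of the dose for 75 minutes, because surfactant micelles help move drug from small crystals to larger ones. Drug held in micelles does stay in the supernatant, and properly so, since you are asking about solubilised drug rather than the free concentration.

Losses onto the vessel or into the enzyme pellet would tend to lower the aqueous concentration, so they would not explain a high one. It is also implausible that much drug would precipitate and then redissolve between your samples under steady conditions.

Yes, with nearly all the drug aqueous at both times in triplicate, you can conclude with good confidence that the fill keeps it solubilised through that hour in this medium, and move on.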